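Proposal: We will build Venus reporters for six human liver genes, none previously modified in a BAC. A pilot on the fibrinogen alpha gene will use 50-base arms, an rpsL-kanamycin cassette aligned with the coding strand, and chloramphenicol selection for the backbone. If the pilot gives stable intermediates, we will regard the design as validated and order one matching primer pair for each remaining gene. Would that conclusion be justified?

Review: The proposal treats a temporary part as a module that behaves identically wherever it is placed. But each placement creates a different molecule for the host to maintain, and an arrangement tolerated in one setting may not be tolerated in another.

A successful pilot would establish that the aligned cassette is stable in the fibrinogen BAC. It would leave the other five intermediates untested. The authors could overestimate their yield, and then drop any gene that failed as technically intractable.

Cassette orientation can determine whether an intermediate is recovered at all. Human transthyretin gives no stable intermediate with the aligned design, yet accepts the reversed one. The cause is unknown and the evidence is limited to that locus, so reversing everything would be no guarantee either.

I recommend two primer pairs per gene, one for each orientation, run in parallel. For each gene, confirm both junctions, retransform, and advance whichever version keeps the expected digest and streptomycin sensitivity after regrowth. Venus must follow the gene's direction in every case.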